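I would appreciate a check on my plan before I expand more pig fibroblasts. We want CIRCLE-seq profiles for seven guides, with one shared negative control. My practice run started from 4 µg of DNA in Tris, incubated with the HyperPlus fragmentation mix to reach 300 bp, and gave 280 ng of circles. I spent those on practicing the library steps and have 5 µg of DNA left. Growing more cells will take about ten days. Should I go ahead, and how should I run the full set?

Go ahead and grow the cells. I would have suggested waiting if your circles had come from sonicated DNA, since poor recovery after sonication can sometimes be overcome by fragmenting with enzymes. The HyperPlus mix already does that, and your 7% recovery gives no sign of a preparation problem. You just have more reactions than your stock can support.

1. Set the harvest target. Eight reactions at 250 ng require 2,000 ng of circles. Dividing by 0.07 gives about 29 µg of genomic DNA. Aim to extract around 40 µg, because a single practice run gives only a rough estimate of recovery.
2. Keep the new DNA in Tris without EDTA, so that the fragmentation enzymes remain active.
3. Run a brief time course on a spare portion to confirm the incubation that gives a 300 bp average. Then fragment eight or nine aliquots of 4 µg.
4. Carry out end repair and A-tailing, and attach the uracil-containing stem-loop adapter. Use lambda exonuclease with exonuclease I to eliminate incompletely ligated fragments.
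5. Treat the survivors with USER and polynucleotide kinase. Circularize them at 5 ng/µL, then clear linear molecules using Plasmid-Safe DNase.
6. Combine the preparations and make sure that you have at least 2,000 ng before committing any guide.
7. Set up each 100 µL cleavage with 250 ng of circles and with Cas9 and guide at 90 nM each. Leave the nuclease out of the control. Prepare libraries from all eight and sequence them.
8. Look for each intended target among the highest-ranked sites, and for a consensus that agrees with its guide and PAM. Examine odd reads, because enzymatic fragmentation occasionally joins nearby sequences from opposite strands.
9. Test the candidate sites by amplicon sequencing of edited fibroblasts alongside wild-type cells, allowing for a background of roughly 0.1%.

Your remaining 5 µg would make only about 350 ng of circles, so the ten days are well spent.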